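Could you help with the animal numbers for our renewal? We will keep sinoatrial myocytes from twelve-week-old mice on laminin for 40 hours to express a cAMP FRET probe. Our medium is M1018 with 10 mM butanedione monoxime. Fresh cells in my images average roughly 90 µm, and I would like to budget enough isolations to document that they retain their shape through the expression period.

Budget for detecting a decrease. Butanedione monoxime (BDM) stops contraction, yet cultures generally become shorter and rounder by 40 hours, much like untreated ones. Occasional intact cells can disguise this.

Make 20 µM (S)-nitro-blebbistatin your intended supplement, since it maintains length and the proportion of spindles. Plain blebbistatin near 6.5 µM holds length with a small loss of spindles, but its autofluorescence would interfere with your probe.

Start with about three isolations, dividing each among your candidates, including BDM, and a drug-free control. Findings are mixed across labs, so use this pilot to verify the ranking.

Photograph large, randomly chosen fields at plating and at 40 hours. Divide elongated cells by all cells, rounded ones included, and multiply by 100. Trace midline lengths, specify which cells you traced, and track counts per field for detachment. Length alone can mislead if you measure only the dwindling spindles.

Calculate your animal numbers from the pilot's decline and its variability between isolations. A nonsignificant change would not establish equivalence to fresh cells.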